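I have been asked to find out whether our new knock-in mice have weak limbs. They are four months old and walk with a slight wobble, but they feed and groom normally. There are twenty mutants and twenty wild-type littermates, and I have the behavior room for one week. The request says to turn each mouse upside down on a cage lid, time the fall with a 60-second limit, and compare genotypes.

What could a weak mouse do on that lid? It could stay put, hook its hind paws over the bars and wrap its tail, then earn the same 60 seconds as a littermate climbing everywhere. Equal times would leave a large deficit entirely possible, however many mice I tested.

With no time for a pilot, I'll plan two tasks. I'll film the lid test and score movement time, hooking and tail wrapping. Then I'll use a 3 mm metal rod, about 90 cm long, fixed between posts 60 cm above padding. There, a healthy mouse typically lifts its hindquarters and inches along, while an impaired one dangles by its forelimbs.

Each mouse gets three trials of up to 60 seconds. I'll note latency, hind paw lifting and travel, and count reaching a post as success. Since only controls may improve, I'll analyze trials separately with Welch's test, or censor successes if they are common.

Support for this comes from one mutant line, so I'll check that practiced controls mostly succeed and that times agree with the videos. Rod failure could also reflect poor coordination or trunk control.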